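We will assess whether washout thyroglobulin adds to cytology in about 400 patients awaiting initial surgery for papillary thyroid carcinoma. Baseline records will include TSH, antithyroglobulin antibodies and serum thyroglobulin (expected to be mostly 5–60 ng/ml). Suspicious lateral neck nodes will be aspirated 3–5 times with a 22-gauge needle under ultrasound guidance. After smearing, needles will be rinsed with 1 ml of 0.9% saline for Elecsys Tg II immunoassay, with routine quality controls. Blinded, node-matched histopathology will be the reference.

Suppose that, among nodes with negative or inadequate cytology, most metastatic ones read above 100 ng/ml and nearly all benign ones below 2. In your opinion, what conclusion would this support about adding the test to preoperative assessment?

Thyroglobulin is made by thyroid follicular cells and their tumours, so a lateral node should contain little unless it holds a metastasis. The needle collects cells and fluid, including cyst fluid that may be rich in thyroglobulin but too poor in cells for cytology.

Blood is another possible source, since these patients still have their thyroids. However, roughly 5–20 µl of blood rinsed into 1 ml contributes at most about 1 ng/ml when serum contains 60 ng/ml. Even undiluted serum in the expected range could not reach 100. Passage through thyroid tissue could contribute much more, but ultrasound-guided lateral sampling normally avoids the gland, and the low benign readings show that such contamination is uncommon.

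Losses come next. Much of the aspirate stays on the slide, some protein may stick to the tube in saline, and antithyroglobulin antibodies or extreme antigen excess may lower the assay signal. These could explain occasional missed metastases, but would not create high readings selectively in malignant nodes. The final concentration depends on the amount sampled, yet that variation has left a gap of at least fiftyfold between most members of the two groups.

The result would support adding washout thyroglobulin to cytology for suspicious lateral nodes before initial surgery. Because the separation occurs where cytology was negative or inadequate, against blinded, node-matched histology, it shows real added detection with few false positives, which could inform lateral neck dissection. A low value would not wholly exclude metastasis, and the exact cut-off would be specific to this assay and rinse protocol.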